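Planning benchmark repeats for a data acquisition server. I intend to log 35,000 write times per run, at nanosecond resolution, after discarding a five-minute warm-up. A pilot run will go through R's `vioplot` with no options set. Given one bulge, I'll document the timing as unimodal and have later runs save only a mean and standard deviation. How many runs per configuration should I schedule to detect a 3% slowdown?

Best answer: Before counting runs, notice that you will discard raw data on the strength of an estimated curve. A density estimate replaces every point with a little mound and adds the mounds up. When they are wide, two nearby clusters add up to one hill.

Your clusters could be a fast and a slow write path. If the pilot plot joins them, your saved summaries will leave you unsure whether a slowdown means slower writes or more frequent use of the slow path.

One bulge from default `vioplot` doesn't establish unimodality. Even with over 30,000 points, it can conceal two equal Gaussian groups some 2.5 within-group standard deviations apart, probably by oversmoothing. Expect unequal groups to need a wider gap before they show.

Put the pilot through `diptest::dip.test(x)`, and look at `DataVisualizations::MDplot` beside a fine histogram, ignoring small ripples. If there are two modes, keep the raw timings and track each mode's position and share. If not, document "no evidence of multimodality", with the functions used. Then repeat the pilot a few times, and calculate the number of runs from the run-to-run variation in whichever quantities you need to track.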